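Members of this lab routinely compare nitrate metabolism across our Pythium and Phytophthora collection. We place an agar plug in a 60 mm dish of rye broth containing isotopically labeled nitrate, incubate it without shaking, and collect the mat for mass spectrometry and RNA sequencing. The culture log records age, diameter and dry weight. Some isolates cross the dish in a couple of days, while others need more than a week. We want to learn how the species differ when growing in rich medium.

Each measurement comes from a mat that has been drawing down a small, fixed supply of amino acids. About half can disappear by 20% coverage, and the mat keeps gaining weight once they are gone. Depletion can raise nitrate use many times over in Phytophthora while barely changing it in Pythium. **Stage cultures by their residual free amino acids**, because weight gain, open space and remaining sugar can all mislead.

1. Use one broth batch at 3 mm depth, and freeze an uninoculated portion. Batch and depth determine the starting supply.
2. Pilot each species from about 10% to 80% coverage, since consumption rates differ. Square the ratio of mat diameter to dish diameter to obtain coverage.
3. Filter the broth and precipitate its protein so that neither hyphae nor protein contribute to the reading. Measure amino acids and ammonium on the analyzer. Ninhydrin with a glycine standard costs less but responds to both. Divide spent by uninoculated concentration.
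4. Schedule collection for when about half or more remains, beginning with 27 mm mats. Pool them for more material, because waiting uses up the supply. A 42 mm mat already covers 49% and is probably too old.
5. Freeze and assay the liquid from every dish at collection. A vigorous plug can run ahead of the pilot.
6. Apply a preset acceptance range before submitting samples, so that results cannot influence exclusions. Our 40–70% range is an untested working choice.
7. Compare and report residual concentrations to show that species were matched. Treat high nitrate reductase expression as a warning in Phytophthora, but do not rely on it in Pythium.

We do not know exactly when starvation responses begin, so confirm important findings in smaller mats. Recalibrate for new species, depths or media. These sizes do not apply to shaken flasks, agar or host tissue.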